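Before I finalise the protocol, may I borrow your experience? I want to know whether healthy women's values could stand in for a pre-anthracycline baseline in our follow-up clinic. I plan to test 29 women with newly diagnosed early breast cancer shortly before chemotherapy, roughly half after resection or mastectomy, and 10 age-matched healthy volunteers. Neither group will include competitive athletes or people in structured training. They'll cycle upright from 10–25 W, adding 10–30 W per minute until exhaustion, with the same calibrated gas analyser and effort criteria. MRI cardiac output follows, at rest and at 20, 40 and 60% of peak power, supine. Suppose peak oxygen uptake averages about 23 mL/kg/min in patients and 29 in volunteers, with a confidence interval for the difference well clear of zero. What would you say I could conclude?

I see a gap of 6 mL/kg/min, putting the patients about 20% below the volunteers before any anthracycline has been given. The equipment and effort criteria are shared, and neither group includes trained women, so I have no obvious measurement explanation for it.

My first thought is surgery, since soreness and a few weeks of inactivity could lower peak uptake. To explain the whole gap, though, the operated half would need to be down by about 12 mL/kg/min, which seems far too much for breast surgery and a cycling test. It could contribute a part. More importantly, recent surgery is part of the real condition in which many of your patients begin chemotherapy. It would matter if you were attributing the deficit to cancer itself, but it belongs in the baseline you are trying to replace.

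I also wonder whether ten volunteers might be unusually fit or lean, since exercise studies attract active people and uptake is expressed per kilogram. That could enlarge the gap somewhat, so I would report body mass, habitual activity and absolute uptake. But excluding structured training limits this, and 29 is a plausible value for healthy, untrained middle-aged women. It makes me cautious about the exact size more than the direction.

I would conclude that healthy women's values like these should not stand in for a pre-anthracycline baseline in your clinic. A patient who remained at 23 throughout treatment would appear to have lost a fifth of her capacity, and the drug could wrongly be blamed. I would measure each woman's own baseline before chemotherapy and record the time since surgery. The MRI may help show whether cardiac output responses differ too, although submaximal supine measurements cannot fully explain an upright peak, and your conclusion does not depend on establishing the cause.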